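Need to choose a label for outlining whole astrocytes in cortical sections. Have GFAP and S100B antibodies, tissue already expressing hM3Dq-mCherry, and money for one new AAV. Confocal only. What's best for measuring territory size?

Buy AAV5-GfaABC1D-Lck-GFP. Membrane-targeted GFP reveals the fine processes that define a territory and separates well from mCherry. GFAP shows mainly major branches, S100B favors the soma, and hM3Dq-mCherry gives unreliable boundaries.

Aim for sparse labeling so neighbors do not merge. Pilot roughly 1:10 and 1:100 dilutions of a 10¹³ vg/ml stock, wait three weeks, and cut 100 µm sections. Take 0.5 µm steps with a 40x or 63x immersion objective, measuring only isolated, complete cells within the same cortical layer. Use coverslip spacers to avoid squashing them.

This requires new animals. If you must use the existing tissue, amplify mCherry, confirm identity with S100B, and report isolated cells' territories as estimates.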